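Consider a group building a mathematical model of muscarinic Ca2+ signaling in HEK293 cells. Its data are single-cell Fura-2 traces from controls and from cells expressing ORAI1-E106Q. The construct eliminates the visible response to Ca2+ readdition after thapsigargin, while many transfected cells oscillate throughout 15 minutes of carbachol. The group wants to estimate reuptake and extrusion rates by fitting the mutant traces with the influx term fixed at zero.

The fitted rates will be only as sound as the assumption of zero influx, and a flat add-back cannot establish it. A dominant-negative pore mutant may leave entry that is invisible to Fura-2 but sufficient to replace the Ca2+ lost with each spike. A model denied that supply will tend to compensate with too little extrusion or too much reuptake. Nor can complete block be assumed from another cell type: E106Q largely silences carbachol oscillations in HSG salivary cells, whereas HEK293 cells may continue.

Test the assumption in the oscillation assay before fitting.

1. Choose a carbachol concentration at which most controls oscillate. In 2 mM Ca2+, record controls, mutant cells of similar expression and a zero-entry reference, either ORAI triple knockouts or Gd3+-blocked cells. This comparison matters most. Without entry, expect a few spikes at most.
2. Apply 5 µM Gd3+ to the mutant cells. Loss of their remaining oscillations points to residual entry. Triple knockouts should be unaffected.
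3. Finish with thapsigargin, so that each cell's spiking can be related to its maximal entry.
4. Score cells as oscillating (repeated spikes returning to baseline), plateau (at least 25% of the first peak for five minutes) or nonresponding (no more than one spike). Give fractions per coverslip and frequency among oscillators. Reduced entry can turn plateaus into oscillations, so the oscillating fraction alone can mislead.
5. Where responses run down, repeat in 1 mM Gd3+, which blocks extrusion as well as entry. Restored spiking shows that release and reuptake are intact.

If the mutants outlast the reference and stop in 5 µM Gd3+, retain an influx term for them, and fix it at zero only for the reference. Describe that term as an estimate, since residual influx with these mutants is inferred rather than directly measured. Support for persistence covers only about 15 minutes of carbachol in HEK293 cells, so repeat the checks before extending the model.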